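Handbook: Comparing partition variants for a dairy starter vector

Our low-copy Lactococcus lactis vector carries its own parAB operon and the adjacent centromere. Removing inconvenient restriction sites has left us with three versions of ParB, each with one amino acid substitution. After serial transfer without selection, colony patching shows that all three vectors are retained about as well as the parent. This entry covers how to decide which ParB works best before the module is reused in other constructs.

1. Test the variants away from their centromere before ranking them. Expression beside it can conceal substantial defects, even from a constitutive promoter.
2. Make a test vector with the centromere but no parAB or killing system, since killing disguises loss. Put each complete operon on a separate, compatible low-copy lactococcal plasmid.
3. Run the parent operon and empty supply vector first to establish the assay's range. Tune expression until the parent stabilizes fully, which may require more than native protein levels.
4. Select only for the supply plasmid, and sample early to catch rapid loss. Calculate L = 1 − (Fₙ/F₀)^(1/n), where F is the fraction retaining the test vector and n counts generations.
5. Compare protein levels, copy number, DNA binding, partner binding and self-association, because any could explain a difference.
6. Report variant-to-parent loss ratios for both layouts, alongside the partition-free ceiling. The split layout ranks the proteins, while the original describes natural retention.

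This amplification rests on a few mini-F alleles, so check it in Lactococcus with a biochemically weakened variant.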